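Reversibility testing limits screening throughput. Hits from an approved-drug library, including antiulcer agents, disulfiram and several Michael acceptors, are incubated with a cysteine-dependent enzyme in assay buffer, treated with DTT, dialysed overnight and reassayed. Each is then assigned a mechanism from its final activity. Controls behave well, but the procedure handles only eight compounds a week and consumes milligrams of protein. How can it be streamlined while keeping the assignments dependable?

Replace dialysis with jump dilution in a microplate. Incubate the enzyme at 100 times its assay concentration with enough compound to give about 90% inhibition, typically for 30 minutes in 10 to 20 µL. Split the sample, treat half with 10 mM fresh DTT for 30 minutes, then dilute both halves 100-fold into substrate and read continuously. This handles dozens of compounds a day, usually with micrograms of protein each.

The split also strengthens the assignments, because DTT followed by dialysis cannot distinguish reduction from simple dissociation. Immediate recovery without DTT indicates rapidly reversible binding, while gradual recovery suggests slow dissociation or reversible covalent binding. Recovery only with DTT points to a disulfide or cysteine oxidation, as expected for disulfiram and acid-activated prazole antiulcer drugs. No recovery suggests a stable adduct, as with many Michael acceptors, although denaturation looks the same.

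Prazoles added straight to neutral buffer can also form DTT-resistant cysteine adducts, probably through a carbon-sulfur bond at benzimidazole C2, so failed rescue does not rule out cysteine modification. This may depend on the enzyme, so test prazole hits with and without acid activation, at the same final pH.

Remove storage reductant before incubation, since it can consume these compounds. Prepare prazoles fresh and keep pH and timing fixed, because their activation is acid dependent. Run duplicates, normalise to matched vehicle controls, and include diamide, iodoacetamide and a known reversible inhibitor on each plate. Also test each compound at its final diluted concentration, since inhibition by carryover can mimic irreversibility. Where carryover matters, or the enzyme cannot be concentrated, use a spin desalting plate instead.

Validate the method on about eight compounds already classified by dialysis, fixing thresholds beforehand, such as above 80% activity for recovery and below 20% for none. Reserve dialysis for intermediate cases, and confirm important hits by intact-protein mass spectrometry with and without DTT, allowing for prazole adducts that have lost the pyridine portion. Prioritise any Michael acceptor rescued by DTT, since trapping of a reversibly bound electrophile can resemble disulfide reduction.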